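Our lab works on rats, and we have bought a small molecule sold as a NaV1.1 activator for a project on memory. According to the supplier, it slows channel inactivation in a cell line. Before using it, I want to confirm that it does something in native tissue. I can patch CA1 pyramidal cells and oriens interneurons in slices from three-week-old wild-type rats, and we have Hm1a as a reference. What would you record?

Most people would start with a firing rate curve from long current injections, but an unchanged curve would not show that your compound is inactive. An activator can leave that curve alone and still make a synaptic potential much likelier to trigger a spike. Dendritic amplification, which somatic injection probably bypasses, is the suspected reason.

Begin with 50 nM Hm1a. The expectations here come from juvenile mouse CA1, so check that they carry over to rats before judging the new molecule.

Cut angled parasagittal slices and leave synaptic transmission unblocked. In whole-cell current clamp, keep each neuron close to −60 mV with 50 pA or less. Place a stimulating electrode on the Schaffer collaterals, which excite pyramidal cells and, through them, oriens interneurons. Add a field electrode so that changes in fiber volley or EPSP slope can warn you of shifting input.

Give ten shocks at 1 Hz, adjusting their strength until four to six produce spikes. Now freeze that setting, apply the drug, and repeat. These are the essential moves, because a cell on the edge of firing turns a small boost into an obvious probability change.

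Once that is recorded, retune to 50% and calculate new strength divided by old. A result below one signals heightened excitability. Use those matched trials to compare thresholds, defined at 10 mV/ms, and confirm with 10 ms somatic pulses at rheobase taken before and during treatment.

With Hm1a, look for more frequent spikes in both cell types. Intact inhibition should not be expected to prevent the pyramidal increase, so your negative control must be vehicle applied for the same duration. Compare group averages, since a change based on ten trials carries a standard error of about 0.2 in one cell.

Then run your compound in fresh slices. A rise beyond vehicle would support activity in tissue, although it would not identify NaV1.1 as the target.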